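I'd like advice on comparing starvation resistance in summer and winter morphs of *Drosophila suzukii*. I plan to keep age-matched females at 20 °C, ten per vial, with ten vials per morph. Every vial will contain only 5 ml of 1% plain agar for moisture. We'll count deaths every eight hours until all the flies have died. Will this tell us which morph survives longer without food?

Yes, this is a standard design for that question. Plain agar needs a second look when it serves as the supposedly neutral option in a bait-choice test. Starved females visit firm agar droplets on leaves much more than water, so those tests call for both blanks. Your flies have no choice to make, and you are measuring time to death. The agar supplies water without meaningful nourishment, however often they visit it, and both morphs get the same base.

Pour all vials from one batch, and give both morphs the same food before starvation begins. Randomize positions in the incubator, hold humidity steady, and move survivors to fresh vials on a shared schedule before the gel shrinks, so that thirst doesn't contribute to deaths. Record escapes as censored observations.

Plot Kaplan–Meier curves and compare morphs with a survival model that accounts for flies sharing a vial. Report median survival with confidence intervals. You need no additional water-only group, so go ahead with the agar vials as planned.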